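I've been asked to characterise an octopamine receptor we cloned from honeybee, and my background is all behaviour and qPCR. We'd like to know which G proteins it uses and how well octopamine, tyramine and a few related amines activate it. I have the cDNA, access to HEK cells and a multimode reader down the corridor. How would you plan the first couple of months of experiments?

I would start with cAMP and calcium assays to find the main pathway and rank the amines, then use BRET to identify the G proteins directly. Sequence similarity gives you a first guess: beta-like octopamine receptors usually couple to Gs, alpha1-like to Gq and alpha2-like to Gi/o.

Spend the first two weeks learning transfection with GFP and putting the cDNA into pcDNA3.1 with a Kozak sequence, both untagged and with an N-terminal HA tag for checking surface expression. Check the reader too, as you need luminescence, injectors for fast calcium responses and two suitable emission channels for BRET.

In weeks three and four, test octopamine and tyramine at 10 µM. Use about 30,000 cells and 100 ng total DNA per well in poly-D-lysine-coated 96-well plates, reading 24 to 48 hours after transfection. GloSensor in white plates reports Gs as a cAMP rise and Gi as a fall in the response to about 1 to 3 µM forskolin. Fluo-4 in black, clear-bottomed plates reports calcium, with carbachol as a positive control. Without injectors, use IP-One if the reader supports HTRF. Always include empty-vector cells, because HEK cells have their own adrenoceptors.

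Use weeks five and six for concentration-response curves to octopamine, tyramine, synephrine, dopamine and noradrenaline, initially from 10 pM to 100 µM. Run triplicates in three independent transfections, and report pEC50 and maximum relative to octopamine on the same plate. Make the amines fresh, with ascorbate for the catecholamines.

In the last fortnight, try a BRET panel such as TRUPATH, available from Addgene. Confirm Gi/o with overnight pertussis toxin at 100 ng/mL, or Gq with 1 µM YM-254890. These are mammalian G proteins, so coupling in the bee remains an inference.

If nothing responds, check surface expression first. A day at 28 to 30 °C or codon optimisation can rescue poor expression, while adding Gα16 can route a weakly coupled receptor to calcium.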